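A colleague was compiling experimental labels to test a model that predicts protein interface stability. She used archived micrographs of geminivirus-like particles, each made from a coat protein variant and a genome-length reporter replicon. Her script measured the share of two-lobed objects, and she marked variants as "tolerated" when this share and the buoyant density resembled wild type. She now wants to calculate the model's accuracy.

Labelling by pair counts and density is routine, but it could penalise correct predictions. With genome-length DNA, interface-defective proteins can produce many doubles, meaning adjacent isometric shells that band normally.

She should relabel the images blind before calculating accuracy. A pair qualifies as geminate only if a straight boundary spans its whole width. She should divide geminates by the total of geminates, doubles and singles, then compare with matched wild type. Variants giving only rounded pairs and singles belong under "interface disrupted", and those with unreadable junctions should stay unlabelled.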